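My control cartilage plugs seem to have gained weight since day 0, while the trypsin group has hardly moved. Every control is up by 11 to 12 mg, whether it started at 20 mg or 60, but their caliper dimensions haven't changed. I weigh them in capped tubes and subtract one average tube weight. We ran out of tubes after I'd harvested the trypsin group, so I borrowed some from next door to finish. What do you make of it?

The borrowed tubes are almost certainly 11 to 12 mg heavier than yours, and subtracting the old average has credited that difference to the cartilage. Real swelling would scale with plug size, and a 20 mg plug couldn't gain over half its weight without getting measurably bigger. It also fits the order of harvest, with the trypsin group in your tubes and the controls in next door's.

You should be able to recover the data:

1. Weigh five to ten empty tubes of each kind, caps included, on the same balance. A difference of 11 to 12 mg between the means confirms it.

2. If the plugs are still intact, get their weights directly. Blot each as you did on day 0 and transfer it to an individually tared tube, working quickly to limit evaporation. Do both groups the same way, especially if they have been frozen since.

3. If they are already digested, recalculate using the mean weight of the borrowed tubes, and record the correction. For a better figure, transfer the digests, then wash, dry and weigh each original tube. Don't just subtract the apparent gain, as that would force the control change to zero.

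4. Update anything calculated from those wet weights. Control GAG per mg will have been underestimated, most severely in the smallest plugs, which could have hidden some of the trypsin effect.

Once corrected, both groups will probably show little change in weight. That doesn't mean the trypsin failed, because cartilage can lose much of its proteoglycan while the collagen network holds its size and most of its water. Check the digestion with DMMB on the plugs or the incubation solution, or with safranin O on a section.

Next time, weigh each tube after labelling it and before adding tissue. Even within one bag, tubes can differ, and a 1 mg error is 5% of your smallest plug.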